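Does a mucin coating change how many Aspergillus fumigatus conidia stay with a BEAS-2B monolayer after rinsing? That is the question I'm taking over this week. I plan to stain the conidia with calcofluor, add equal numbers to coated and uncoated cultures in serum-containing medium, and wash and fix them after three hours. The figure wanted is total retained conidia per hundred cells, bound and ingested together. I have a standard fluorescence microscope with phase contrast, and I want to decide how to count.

Calcofluor with these cells does cause trouble when it is added after coculture and a lack of staining is read as entry. In serum, most conidia score as negative while they are still outside, so a cell-free gate inflates uptake. If I needed an internalized fraction, I would use a membrane label and confocal z-stacks.

My endpoint, though, pools bound and ingested spores. Each one counts once wherever it sits, and all of them get their dye before they meet a cell. Nothing in the result rests on telling inside from outside, so an ordinary count will do.

I'll wash every well identically, since washing determines what remains. I'll choose fields by a fixed pattern, focus through the monolayer so that I don't miss spores, and count labeled conidia by fluorescence and host cells by phase contrast. For each well, I'll divide conidia by cells and multiply by 100.

I'll head the column "cell-associated conidia per 100 cells" and run the comparison on the microscope I already have.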